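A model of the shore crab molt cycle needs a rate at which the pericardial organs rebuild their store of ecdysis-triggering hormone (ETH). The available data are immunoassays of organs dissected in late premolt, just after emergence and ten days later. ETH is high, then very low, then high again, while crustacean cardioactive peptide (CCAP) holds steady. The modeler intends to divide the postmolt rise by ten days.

First establish that the low values came from whole organs. ETH is concentrated on the anterior and posterior bars, which are easily left behind in freshly molted crabs. Their loss can imitate roughly 95% depletion, and easier dissections later would then imitate refilling. Steady CCAP offers no protection, because it occurs throughout the organ, and a recovery control must share ETH's location.

Calculate net refilling as (later content − postmolt content) / days, using only organs scored as anatomically complete before extraction. Without such records, leave the rate unestimated and collect verified organs.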